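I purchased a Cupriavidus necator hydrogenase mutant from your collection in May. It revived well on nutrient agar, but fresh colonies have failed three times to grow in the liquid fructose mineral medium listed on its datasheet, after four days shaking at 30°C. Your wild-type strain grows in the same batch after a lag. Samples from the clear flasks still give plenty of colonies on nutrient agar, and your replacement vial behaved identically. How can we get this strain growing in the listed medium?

The likeliest problem is the abrupt move from rich agar to mineral liquid. Your cells remain viable and even the wild type lags, while losing hydrogenase alone should not prevent growth on fructose.

First, restreak both strains on the listed medium set with 1.5% agar, grow at 30°C until pickable, and inoculate the liquid from those colonies. This separates the change of nutrients from the move to liquid. It may not help this strain, so compare with an equal inoculum from nutrient agar, and meanwhile adapt it in stages:

- Grow an overnight culture in nutrient broth at 30°C, then wash the cells in mineral medium.
- Inoculate at OD600 0.1 into the listed medium with and without 0.05% yeast extract, using 20 mL per 100 mL flask at about 180 rpm. Run the wild type alongside and allow up to a week.
- If only the supplemented culture grows, transfer 10% while it is still growing into medium with 0.01% yeast extract, then twice into medium with none.

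Include a yeast extract flask without fructose, so you can recognise growth on the supplement alone.

If growth stops whenever yeast extract is withdrawn, suspect an unlisted nutrient requirement and test a vitamin mix and 0.1% vitamin-free casamino acids separately. If fructose adds no growth, try 0.2% sodium gluconate or succinate instead. Growth there points to a fructose utilisation defect and gives you a usable defined medium.

Once it grows, freeze stocks in 15% glycerol at -80°C. If it still fails, send us these results and both lot numbers so we can check the stock and datasheet, as a third vial is unlikely to help.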